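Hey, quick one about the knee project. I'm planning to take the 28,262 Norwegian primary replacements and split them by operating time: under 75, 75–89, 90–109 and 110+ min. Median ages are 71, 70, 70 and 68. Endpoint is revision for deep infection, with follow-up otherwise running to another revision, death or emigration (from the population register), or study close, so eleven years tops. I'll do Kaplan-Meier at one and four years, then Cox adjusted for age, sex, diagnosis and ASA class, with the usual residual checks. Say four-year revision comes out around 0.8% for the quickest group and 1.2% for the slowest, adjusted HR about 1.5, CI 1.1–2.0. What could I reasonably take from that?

Your slowest group is three years younger than your quickest, so probably fewer of them will die during follow-up, leaving more time in which to be revised. Could that create the gap? Not at this scale. Deaths come from the population register and are censored, so the Cox model compares revision rates among people still alive and at risk, with age and ASA class adjusted for. Kaplan-Meier does slightly overstate the proportion actually revised when death competes, but four-year mortality here is probably around 10%, differing by a few points between groups, and infection revisions tend to come early. At most, that would turn 0.8% into roughly 0.72% and 1.2% into roughly 1.1%, leaving the contrast almost untouched.

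So you could reasonably conclude that operations lasting 110 minutes or more are associated with about a 50% higher hazard of revision for deep infection than those under 75 minutes, after your adjustments, with the data compatible with anything from a 10% increase to a doubling. The absolute risk is low in both groups. The unadjusted difference is about 0.4 percentage points at four years, or one extra infection revision per 250 knees.

Report it as an association, as usual for registry data, and put the absolute figures beside the hazard ratio. Show the two middle bands as well, so readers can see whether risk climbs steadily or mainly in the longest operations.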